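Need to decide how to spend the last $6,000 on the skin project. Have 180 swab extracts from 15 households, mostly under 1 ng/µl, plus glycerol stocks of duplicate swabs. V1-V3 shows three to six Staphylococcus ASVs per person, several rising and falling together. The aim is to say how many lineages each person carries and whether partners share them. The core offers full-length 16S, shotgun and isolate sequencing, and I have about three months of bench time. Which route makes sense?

Put the money into isolate sequencing. Staphylococci carry about five or six 16S copies that can differ, so your covarying ASVs may come from one strain, while unrelated strains can share an ASV. Full-length 16S has the same limitations, and shotgun on dilute, human-rich extracts is unlikely to resolve coexisting lineages on this budget.

1. BLAST the covarying ASVs against complete Staphylococcus genomes first. Exact matches at separate loci in one genome show that they can share a cell, while finding none leaves it open. Ratios alone can't decide, because separate lineages can track each other, and copies can drift in ratio when strains carry them in different proportions. Use the ASV profiles to choose one matched site and date per couple.

2. In weeks 1 to 3, plate the stocks on blood agar and mannitol salt agar for 48 hours at 37 °C. Test a few for recovery first, scraping them while frozen. Purify and bank 12 to 16 colonies per person, picked at random. Fourteen gives about a 95% chance of catching a lineage at 20% abundance.

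3. In weeks 4 to 7, fingerprint the isolates by rep-PCR or multilocus VNTR typing, running partners side by side. Allow about $1,500 for culture and typing.

4. By week 8, submit representatives for short-read sequencing at 50x. At $60 to $100 each, the remainder buys 45 to 75 genomes, so get a quote now. Prioritise types found in both partners, sequencing one from each, plus a few apparent duplicates to test the fingerprinting.

5. Assign sequence types, then compare SNPs within each type, masking recombination. Call sharing where partners' isolates are much closer than those from different households, typically within tens of SNPs. To see which ASVs each isolate carries, search its raw reads, since draft assemblies often collapse 16S copies.

Report lineage counts as minimums, because fingerprints merge close relatives and rare lineages will be missed. If counts matter more than covering every household, concentrate the genomes on five or six couples. If the stocks grow poorly, fall back on amplicon sequencing of your extracts with a published Staphylococcus strain-typing scheme, accepting weaker evidence of sharing.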